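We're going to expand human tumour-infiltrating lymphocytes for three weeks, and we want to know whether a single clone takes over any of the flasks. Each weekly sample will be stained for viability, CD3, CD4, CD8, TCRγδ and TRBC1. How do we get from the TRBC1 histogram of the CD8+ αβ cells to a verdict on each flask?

Start from the receptor. An αβ T-cell uses either TRBC1 or TRBC2, and its descendants keep that choice. A diverse population therefore contains both isoforms, while a clone contains one.

If a fraction p uses TRBC1, the ratio of TRBC2 to TRBC1 is R = (1 − p)/p. Defining restriction as over 85% of either isoform gives R below 15/85, or 0.18, and R above 85/15, or 5.7.

Estimating p from one antibody assumes that every cell reads clearly positive or negative. In clinical specimens, however, TRBC1 staining alone commonly produces spuriously dim subsets, whether the T-cells are benign or neoplastic. Dim cells cannot be assigned to either isoform, so p would depend on where you drew the line. That is reason to measure both terms in your cultures too.

Add anti-TRBC2 to the same tube and run a normal control alongside. Gate at least 200 live CD8+ αβ cells without using either TRBC channel. Plot TRBC1 against TRBC2 and divide TRBC2-positive by TRBC1-positive events. Record a flask as restricted when R falls outside 0.18 to 5.7.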